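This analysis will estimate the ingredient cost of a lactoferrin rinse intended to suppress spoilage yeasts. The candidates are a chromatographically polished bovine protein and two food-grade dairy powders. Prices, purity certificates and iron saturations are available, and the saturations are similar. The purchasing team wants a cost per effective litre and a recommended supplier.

None of the certificates reports fragment content. Intact lactoferrin may require roughly 8 to 16 times the dose of fragment-rich powder despite comparable binding capacity, which could reverse the cost ranking. Because evidence for that range is thin, we will measure each candidate.

We will profile fragments by overloaded SDS-PAGE, then determine minimum inhibitory concentrations (MICs) for untreated, depleted and iron-loaded portions at remeasured protein concentrations. Comparing depleted portions will separate source from iron status. Cost per litre will equal untreated MIC in g/l multiplied by price per gram of lactoferrin, subject to confirmation in the rinse.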